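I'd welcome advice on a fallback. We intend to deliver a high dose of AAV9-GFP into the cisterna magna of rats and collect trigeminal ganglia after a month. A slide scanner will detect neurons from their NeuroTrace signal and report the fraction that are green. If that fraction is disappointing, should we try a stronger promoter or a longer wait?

First consider how a cell gets counted. Your instrument recognises it by contents that stress might deplete, and disturbed cells can then slip out of their category. Blood analysers undercount isolated neutrophils this way, because handling makes them release the enzyme used to identify them.

If your highest expressers lose NeuroTrace, the scanner will understate delivery, and either change could worsen unnoticed damage. In mouse sensory ganglia, high-dose intrathecal AAV9-GFP produces some intensely green, NeuroTrace-negative neurons, probably through overexpression, along with satellite cell nodules replacing neurons. Trigeminal lesions are milder there, so treat this as a possibility in your rats.

Review unsaturated GFP images for cells outside the scanner's outlines with neuronal shape and a nucleus. Add them to both the green count and the total, keeping the original figure too. Get neighbouring hematoxylin and eosin sections scored blind for nodules. Try increasing expression only if you find almost no missed neurons and the tissue looks healthy.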